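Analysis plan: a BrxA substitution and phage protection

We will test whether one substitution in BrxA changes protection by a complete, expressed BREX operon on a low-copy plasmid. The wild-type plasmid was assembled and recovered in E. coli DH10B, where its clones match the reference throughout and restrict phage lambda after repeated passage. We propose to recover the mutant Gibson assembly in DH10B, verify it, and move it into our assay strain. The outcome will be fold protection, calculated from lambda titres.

The wild-type operon already stays intact and active in DH10B. A cloning strain becomes a concern when it tolerates an expressed defence system poorly, so that mainly broken copies are recovered. Assemblies should then go directly into a host known to maintain the system. Here DH10B is such a host, so we will clone as proposed and sequence the whole plasmid. We will assay the mutant beside wild type, empty vector and a brxA deletion in three biological replicates, dividing the empty-vector titre by each test titre.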